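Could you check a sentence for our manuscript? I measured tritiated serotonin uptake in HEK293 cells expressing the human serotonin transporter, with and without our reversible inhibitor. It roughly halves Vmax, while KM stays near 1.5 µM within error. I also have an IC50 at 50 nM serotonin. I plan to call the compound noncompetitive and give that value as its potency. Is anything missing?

Such curves can arise when serotonin drives the transporter into an inward-facing state that the inhibitor prefers. KM then falls, but noisy inhibited uptake hides the decrease, and IC50 may be about threefold lower at high serotonin. That size rests on few compounds, so measure yours.

Run full inhibition curves in parallel at 0.05, 1.5 and 15 µM serotonin, with linear uptake and matched preincubation. Calculate IC50(low)/IC50(high) with a confidence interval. A tight interval around 1 supports your sentence, while one wholly above 1 indicates an uncompetitive component. Until then, write “apparently noncompetitive.”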